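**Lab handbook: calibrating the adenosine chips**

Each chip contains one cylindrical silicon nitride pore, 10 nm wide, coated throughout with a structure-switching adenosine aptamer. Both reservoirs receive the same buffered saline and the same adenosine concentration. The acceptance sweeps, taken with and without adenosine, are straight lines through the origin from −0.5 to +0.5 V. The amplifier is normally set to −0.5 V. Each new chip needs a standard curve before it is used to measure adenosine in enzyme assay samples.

Keep the normal −0.5 V setting. Polarity needs special care in rectifying pores, such as DNA-lined conical pipettes, where changes in layer charge density and ion permeability can cancel on the high-current branch and add on the low-current branch. These chips have straight sweeps both with and without target. They do not rectify, so any conductance change appears as the same fraction at either polarity.

1. Equilibrate the chip in blank buffer and zero the electrode offset. Drift or an offset could otherwise be mistaken for a response.

2. Save the routine sweep and compare its slope with the acceptance record. An unexpected conductance can reveal a leak, a bubble or a damaged coating.

3. Measure I_blank at −0.5 V after several separate buffer exchanges. The scatter shows how much change handling alone produces.

4. Introduce standards into both reservoirs in increasing order, waiting for a stable current each time. This order limits carryover. Hold salt, pH and temperature constant, because each can alter conductance.

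5. Plot (I − I_blank)/I_blank against concentration. Use the observed curve to set the working range, since an aptamer confined in a pore need not behave as it does in solution.

6. Run the standards through a chip coated with a scrambled sequence. A response there would point to nonspecific adsorption or mismatched solutions.

7. Measure an assay blank and then the samples at the same voltage. The blank exposes interference from other assay components. Interpolate within the working range and dilute anything above it, since a plateau cannot distinguish concentrations.

8. Rinse, then repeat the buffer blank and a middle standard. Agreement with the earlier readings shows that the calibration held throughout the session.

A separate calibration at positive voltage is unnecessary, because it would measure the same conductance.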